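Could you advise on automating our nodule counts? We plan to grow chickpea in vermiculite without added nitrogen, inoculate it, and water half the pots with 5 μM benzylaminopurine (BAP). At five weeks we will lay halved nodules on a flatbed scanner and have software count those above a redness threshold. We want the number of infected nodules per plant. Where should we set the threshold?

Don't rely on a threshold in the BAP pots. BAP makes chickpea form uninfected pseudonodules whose centres turn pink with maturity, so your software could count them too. That colour has been judged only by eye, leaving no measured cutoff to borrow.

Add uninoculated BAP pots, and stain 100 μm sections with 0.05% toluidine blue at pH 4.4, including pink structures. Infected nodules have large, dark purple cells, while pseudonodules have smaller cells, unstained inside. If doubt remains, test whether isolates nodulate sterile-grown chickpea. Let the scanner count structures, and judge infection from sections.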